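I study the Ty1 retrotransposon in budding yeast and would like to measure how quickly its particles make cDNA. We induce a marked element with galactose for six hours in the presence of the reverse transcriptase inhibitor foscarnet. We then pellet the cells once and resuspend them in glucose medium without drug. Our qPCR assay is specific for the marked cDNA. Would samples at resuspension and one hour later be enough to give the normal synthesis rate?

Those samples would mix the synthesis rate with recovery from the drug. A reversible inhibitor can leave a process suppressed after the medium is replaced. HIV-1 vector cDNA can stay nearly flat for hours after a strong nevirapine pulse, for reasons that remain unclear. That evidence is thin and may not carry over to foscarnet or yeast, so check your own restart.

Divide an induced culture into untreated, pulsed and continuously inhibited portions from the outset, and spin and resuspend them identically. Measure cDNA at resuspension, each hour and the next morning, using early and late targets if your assay permits. Put all measurements on the scale of one untreated sample.

A prompt restart should pull away from the inhibited portion quickly, with a slope at least comparable to the first rise in untreated yeast. If yours is shallow, vary the dose, washing and exposure time. A benefit from extra washes suggests carryover, whereas a deficit that deepens with exposure suggests particles are losing competence. Until recovery proves prompt, report your number only as accumulation after treatment.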